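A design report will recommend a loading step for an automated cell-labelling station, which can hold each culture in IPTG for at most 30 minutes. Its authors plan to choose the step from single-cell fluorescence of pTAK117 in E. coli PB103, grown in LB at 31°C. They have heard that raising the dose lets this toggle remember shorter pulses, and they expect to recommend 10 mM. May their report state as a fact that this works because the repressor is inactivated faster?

1. What can the report say without qualification?

It can say that the shortest remembered pulse depends on dose in this system. The customary 2 mM is sufficient during continuous induction but misses a half-hour exposure, whereas 10 mM switches roughly a third to a half of cells in that time. This matters for the station, since timing the response only at 2 mM could overstate the required exposure more than twofold and make a workable loading step look impossible.

2. Can faster inactivation of the repressor be given as the established cause?

No. Earlier and more complete inactivation is one possible explanation, and counting fluorescent cells does not measure it. IPTG remaining after the washes is an unlikely alternative, because the same circuit without feedback shows no lasting response. Making that alternative unlikely does not prove the first explanation, however. Suitable wording would be: "A higher IPTG concentration allows shorter pulses to be remembered, possibly by inactivating the repressor earlier and more completely."

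3. What should the recommendation rest on?

It should rest on switched fractions, which are useful whatever the mechanism. The authors should combine each of 2, 5, 10 and 20 mM with 15, 30 and 60 minutes. All four doses belong, because 5 mM can fail altogether and the response can plateau by 10 mM, leaving many cells unlabelled. They should include uninduced and continuously induced cultures and a pulsed construct lacking the feedback repressor.

After two washes and three hours without inducer, they should score at least 500 cells per condition, setting the threshold from uninduced cells because pulsed cells can be much dimmer than continuously induced ones. If the feedback-free control stays on, further washing or regrowth is the first thing to try. They should also measure how long the label lasts under the station's growth conditions.

The report should take 10 mM for 30 minutes as its starting specification, give the measured fraction and time since washout, and present the mechanism as a possibility.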